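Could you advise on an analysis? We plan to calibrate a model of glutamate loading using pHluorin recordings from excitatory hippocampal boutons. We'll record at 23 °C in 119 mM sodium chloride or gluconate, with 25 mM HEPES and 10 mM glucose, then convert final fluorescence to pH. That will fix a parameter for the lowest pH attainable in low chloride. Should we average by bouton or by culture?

Before averaging, notice that your parameter comes from just one formulation. When an additive is that abundant, an apparent constant may partly belong to the additive. A protein domain's melting point, for instance, can be far lower in a CHAPS formulation, probably because the detergent favours unfolding.

For you, the additive is HEPES captured inside vesicles. Low chloride probably cuts proton delivery short, after which buffering dictates the endpoint. Your limit would come out too alkaline, and the model would blame chloride alone.

In fact, these vesicles reacidify fully in gluconate with 5 mM HEPES, and in methanesulfonate even with 25 mM, although both remain slow. Your matched chloride control won't expose that. Record all three anions at both HEPES concentrations, and obtain acidification rates with a rapid pH 5.25 quench. Then average by culture, fit the chloride term to the slowing, and let the endpoint depend on buffer and substitute.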